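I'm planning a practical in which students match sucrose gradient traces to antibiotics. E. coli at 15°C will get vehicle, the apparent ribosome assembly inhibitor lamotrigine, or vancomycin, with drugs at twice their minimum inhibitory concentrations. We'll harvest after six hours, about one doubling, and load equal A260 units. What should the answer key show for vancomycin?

Best answer: Poor growth might seem likely to leave a faint trace, but equal loading takes care of that.

The difficulty is that students will infer what something is from where it lands. Different species can land together, and usually get the name everyone expects. Blots of the cell-death protein gasdermin D have this problem: infected cells can yield two nearly equal fragments, only one matching the pore-forming form. Your students will likewise call anything near 40S a large-subunit precursor, and may identify the wrong drug as the assembly inhibitor.

Draw 30S, 50S and 70S peaks, plus a feature about midway between the subunits. Despite targeting the wall, vancomycin can give this particle under your conditions, possibly through lysis. Evidence is limited, so don't specify a height. Add five-minute samples labelled with [14C]-uridine, when lamotrigine's particles should already show. Have the key reserve "precursor" for material that appears early, carries immature rRNA and assembly factors, and matures after drug removal.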